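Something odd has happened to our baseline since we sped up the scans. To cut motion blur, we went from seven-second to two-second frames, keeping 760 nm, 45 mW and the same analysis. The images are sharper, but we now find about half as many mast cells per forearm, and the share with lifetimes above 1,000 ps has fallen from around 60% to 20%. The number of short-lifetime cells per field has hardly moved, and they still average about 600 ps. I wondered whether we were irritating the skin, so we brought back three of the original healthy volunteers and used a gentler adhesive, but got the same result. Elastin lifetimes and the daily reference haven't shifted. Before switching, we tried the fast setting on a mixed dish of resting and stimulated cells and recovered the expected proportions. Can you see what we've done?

You've most likely pushed the dim, long-lifetime cells below your detection threshold. In living dermis at 760 nm, they tend to be only a little over a third as bright as short-lifetime mast cells, so they drop out first. Two-second frames collect only 29% as many photons, and your analysis still applies the old cutoffs. The arithmetic fits: of every 100 cells you used to find, 60 were long and 40 short. You now find 50, of which 10 are long and the same 40 short.

Irritation should have increased the number of short-lifetime cells, and a general fitting bias should have moved their 600 ps average. Elastin and the reference supply enough photons to be unaffected. The dish probably passed because the brightness order is reversed in unsensitized cultures, where resting, long-lifetime cells are somewhat brighter. With no overlying epidermis or bright matrix, both groups clear the threshold at either speed. The reason for the reversal is unknown and its size may differ on your system, so set exposure from the dim group in skin.

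You can test this without volunteers. Take your old seven-second data, randomly keep each photon with a probability of two in seven, and run the usual analysis blind. Use binomial thinning, since simply scaling the counts won't reproduce the noise. If the count halves and the long-lifetime share falls to about 20%, you have your answer. Quicker still, check whether the long-lifetime cells were the dimmest at matched depths in the old images, and whether 29% of their counts falls below your cutoff.

To fix it, record four two-second frames per plane, register them on the collagen or elastin signal, and sum the decays before detection and fitting. That gives eight seconds of photons with most of the sharpness preserved. Take a fifth so that you can discard one that jumps in depth. If you can't register frames, return to seven seconds with better arm support. I wouldn't raise the power, as you would need about 84 mW, or just lower the threshold, which admits noise and poor fits.

Confirm on the same fields in your three volunteers, and log photons per cell from now on. Even your original 60% may be an underestimate, so sum extra frames in a few fields and see whether the share keeps rising. Keep the existing single-frame data out of the baseline comparison, because losing the long-lifetime cells makes healthy skin look activated.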